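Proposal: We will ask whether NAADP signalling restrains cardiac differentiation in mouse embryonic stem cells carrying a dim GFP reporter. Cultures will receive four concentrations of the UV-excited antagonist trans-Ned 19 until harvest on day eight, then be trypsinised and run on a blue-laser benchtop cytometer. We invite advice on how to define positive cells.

Review: The variable being titrated can itself emit light. Emitters often reach beyond their nominal bands, and are then read as their neighbours. In frozen leaves, for instance, one photosystem's long spectral tail contaminates the other's signal and exaggerates the energy exchanged between them.

If the drug similarly intrudes on GFP, undifferentiated cells will cross a vehicle-based cutoff, giving a consistent but spurious dose-related gain in cardiac cells.

Trans-Ned 19 can produce GFP-channel signal with no UV laser running, although this needs testing in these cultures. The applicants should differentiate the GFP-negative parental line in vehicle and all four concentrations, harvest it identically, and look for a shift. They should define positives as cells exceeding the 99.5th percentile of parental cells given the same concentration.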